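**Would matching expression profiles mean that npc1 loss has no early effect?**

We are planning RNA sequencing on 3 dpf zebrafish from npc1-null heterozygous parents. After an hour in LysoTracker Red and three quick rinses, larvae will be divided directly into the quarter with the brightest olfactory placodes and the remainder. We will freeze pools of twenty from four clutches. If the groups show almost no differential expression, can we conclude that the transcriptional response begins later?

**Best answer**

Your groups are defined by a signal read before any of it has had time to drain away. A tracer that everyone absorbs may reveal a defect only through slow clearance. Dividing the population before clearance produces two mixtures, and the averages of two mixtures lie closer together than those of the pure groups.

Your bright pools would probably contain siblings, which make up three quarters of each clutch, while the mutants they displaced would land in the control pools. Real fold changes would shrink, and you might date the onset of the response too late. A flat result could just mean that you had sequenced similar blends of genotypes.

At this stage, freshly stained npc1 homozygotes are only marginally brighter than the rest. The useful difference is that they keep LysoTracker for hours, probably because of an enlarged lysosomal compartment. Between rinsing and sorting, therefore, put all the larvae in dye-free egg water for two hours at 28.5°C, protected from light. Confirm that wild types stained in parallel have dimmed, then take the larvae with persistently bright placodes as mutants. Don't impose a quota of one quarter. That fraction should emerge by itself, and a large excess means you should change the water and wait longer before freezing anything.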